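Can a growth inhibitor look like a stimulant? In hormone-deprived prostate cancer monolayers, anti-androgens can increase the fluorescence of the viability dye resazurin while cell numbers stay flat. Each cell appears to convert more dye. Whenever cells help to make our signal, a treatment can change their contribution to it.

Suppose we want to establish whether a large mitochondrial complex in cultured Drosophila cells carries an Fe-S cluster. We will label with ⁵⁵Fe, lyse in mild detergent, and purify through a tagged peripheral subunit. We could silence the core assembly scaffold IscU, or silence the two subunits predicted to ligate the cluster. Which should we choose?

Notice that the first option reaches into how cells handle the label, so it could shift the reading independently of the cluster. IscU silencing corresponds to the drug, and iron uptake to dye conversion. Mammalian cells lacking ISCU2 hoard mitochondrial iron, and pull-down counts can rise despite a genuine cluster, probably because aggregates come along. We might reject a cluster that exists.

Mammalian results are mixed, and for flies this is only a suspicion. Check it by measuring lysate iron and control-resin counts under knockdown. For the specificity test, choose the ligating subunits, whose loss can remove the signal without changing cellular iron. Verify similar lysate ⁵⁵Fe per milligram, blot for bait and partners, and see whether counts approach those from an unrelated tagged mitochondrial protein.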